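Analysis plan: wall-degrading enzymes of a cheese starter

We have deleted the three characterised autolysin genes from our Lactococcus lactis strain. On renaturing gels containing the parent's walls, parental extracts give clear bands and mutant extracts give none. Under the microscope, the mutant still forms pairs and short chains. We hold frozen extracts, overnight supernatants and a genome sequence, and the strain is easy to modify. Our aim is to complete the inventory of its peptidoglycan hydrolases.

The main search will use gels containing a poorly cross-linked derivative of our own strain. A band appears only where wall material is lost, and normal walls probably hold together after a weak enzyme's few cuts. Borrowing another strain could reduce sensitivity, because some hydrolases barely digest foreign walls.

1. We will build the derivative, starting with viable class A penicillin-binding protein deletions, modelled on Enterococcus faecalis ΔponA ΔpbpF ΔpbpZ. Muropeptide analysis must show more monomers relative to oligomers than in the parent.
2. We will harvest derivative and parent at an OD600 of about 0.3, since exponential-phase walls can be easier to digest, then wash and autoclave the whole cells.
3. Half of each batch will be stripped with trichloroacetic acid and washed again. Removing wall polymers abolishes some activities and boosts others, so both halves are needed.
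4. The four substrates will be cast in separate resolving gels at 0.2% weight/volume. Each gel will receive extracts and 20 µL of overnight supernatant from the parent and the autolysin mutant.
5. Gels will renature for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton, or about 36 hours for comparing band strengths. We will stain with 1% methylene blue in 0.01% potassium hydroxide.
6. For each new band, the matching region of an ordinary gel will go for mass spectrometry. We will delete each candidate, whatever its abundance, and require that the band vanish and return on complementation.
7. The purified enzyme will be tested in solution on our strain's native and stripped walls.

Support for this approach comes from one enterococcal enzyme, and cross-linking is its likely but unproven explanation. Our identically prepared parental gels will show whether the substrate matters in Lactococcus. Lanes that stay blank will be reported as "no activity detected", since enzymes that refold poorly or need partners can escape.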